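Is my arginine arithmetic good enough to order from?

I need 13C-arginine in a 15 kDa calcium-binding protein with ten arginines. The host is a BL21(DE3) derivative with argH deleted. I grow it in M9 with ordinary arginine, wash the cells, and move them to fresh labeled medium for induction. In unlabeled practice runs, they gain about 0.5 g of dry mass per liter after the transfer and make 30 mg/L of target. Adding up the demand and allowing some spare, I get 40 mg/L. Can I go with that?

Yes, that is a reasonable dose. Such sums mislead when the host can make its own arginine. In ordinary BL21(DE3), labeling tends to stay low up to about 40 mg/L and needs 80–120 mg/L to pass 85%, although reports from different labs are mixed.

Your argH deletion removes the last step of arginine synthesis, so newly made arginine cannot dilute the label. Running short would mainly cost you yield, and the usual budget applies.

1. Estimate the demand for cells. Arginine accounts for roughly 5% of dry mass, so 0.5 g/L needs about 25 mg/L.
2. Add the target. You make 2 µmol/L of protein with ten arginines each, which takes about 3.5 mg/L. Your 40 mg/L leaves a fair margin over the total.
3. Weigh 40 mg of free arginine per liter, or 48 mg of the hydrochloride.
4. Wash the cells thoroughly in arginine-free M9, since carryover is your main source of unlabeled arginine. Resuspend them in labeled medium, allow about 30 minutes for recovery, and induce as in your practice runs.
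5. Purify the protein and record 1H–13C HSQC spectra of it and of a concentrated sample from a practice run.
6. Compute s, the average labeled-to-unlabeled height ratio for the methyl peaks. Compute the corresponding ratio, R, for each arginine Cδ–Hδ peak around 43.5 ppm in carbon and 3.1 ppm in proton, leaving out reference peaks that barely clear the noise.
7. Average 0.011 × R/s over the residues for an approximate labeled fraction. If your arginine is also deuterated at β and γ, look about 0.2 ppm lower in carbon and allow for inflated heights.

Check this on a small batch first. If the yield drops, the cells may be exhausting the arginine, and you can add more. If enrichment is poor, review the wash and confirm that the strain still fails to grow without arginine.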